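When you make forebrain neurons from human iPSCs with inducible NGN2, replating straight into Neurobasal Plus/B27 Plus after two days of doxycycline pushes them toward a posterior identity. Even after forebrain patterning, posterior genes such as HOXA1 rise strongly and mRNA for the cortical marker TBR1 falls. The cells still fire, so you could record from neurons with the wrong regional profile without noticing.

Waiting a week before giving Plus largely prevents the shift and still yields active cultures, probably because the neurons stop responding to regional cues by then. Suspected retinoids in B27 Plus are a possible cause, but so is another ingredient in the supplement or base medium, so delay both.

Medium alone does not give forebrain identity. Unpatterned NGN2 neurons have little FOXG1 or TBR1, despite expressing BRN2 and CUX1/2. Pattern for six days with 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2, then give 2 µg/mL doxycycline for two days. With Plus withheld at replating, expect roughly 80% of neurons to stain for FOXG1 two weeks later, and a similar share for TBR1. Keep IWP2, since XAV939 does not fully block neural crest. Whether these inhibitors work equally well alongside doxycycline is not established.

One way to replate is with 2 µg/mL doxycycline, 10 µM Y-27632 and 500 nM RO4929097, spotting 30,000 cells per PEI-coated well for 48-well multielectrode arrays. Two days after replating, change 70% of the medium, keeping the same additives. On day five, give 1 µg/mL mitomycin C for one hour, then replace fully with retinoid-free medium containing 100 nM RO4929097.

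Immediate Plus remains reasonable for deliberately posteriorized spinal motor or sensory neurons, which express their intended markers in it. For related forebrain protocols, such as virally delivered NGN2, the effect is not established, but the delay is a cheap default. For another medium, such as BrainPhys, expose patterned sister wells immediately, from day seven or never, otherwise using Neurobasal with retinoid-free B27. Measure HOXA1, TBR1 and FOXG1 by qPCR 14 days after replating, and choose a schedule that preserves forebrain markers without raising HOXA1 relative to never-exposed wells. If forebrain markers are low throughout, troubleshoot patterning first.

For forebrain NGN2 neurons, pattern the cells, replate in standard Neurobasal with retinoid-free B27, and wait seven days after replating before switching to Plus.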